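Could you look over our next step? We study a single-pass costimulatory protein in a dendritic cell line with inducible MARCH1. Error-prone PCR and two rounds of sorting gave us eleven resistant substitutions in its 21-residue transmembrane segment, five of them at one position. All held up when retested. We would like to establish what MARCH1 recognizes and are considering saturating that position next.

Saturating a hotspot is the customary next move, but more resistant mutants could simply be more ways of obstructing the ligase. They would not show that the original residue is needed.

Make a construct with 21 valines in place of the segment first. Retain the anchoring residues at its edges, the adjoining regions and the tail lysines, and proceed only if surface expression is comparable to wild type.

Stain induced cells (P), uninduced cells (M) and cells without your protein (B), then put the geometric means into 1 − (log P − log B)/(log M − log B). Include wild type and a resistant tail truncation as benchmarks.

Should the construct score like wild type, MARCH1 does not need the side chains you replaced, and your hits probably interfere. Turn to the flanking residues, and cover any native valines with polyleucine. Should it resist while another ligase still acts, pursue the hotspot by adding native residues back.

Until then, describe your eleven substitutions as incompatible with downregulation, without calling them a recognition motif.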